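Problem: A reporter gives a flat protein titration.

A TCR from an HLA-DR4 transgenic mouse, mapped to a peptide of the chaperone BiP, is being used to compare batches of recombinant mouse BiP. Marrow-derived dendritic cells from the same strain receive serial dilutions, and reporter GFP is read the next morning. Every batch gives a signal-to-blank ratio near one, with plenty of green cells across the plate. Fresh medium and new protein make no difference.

Possible cause: The blank may contain antigen. Dendritic cells synthesize BiP and may present enough to activate this receptor, which would hide any contribution from the batches. The flat ratio alone condemns neither protein nor reporter.

Action: Investigate the zero-protein wells first. Treat them with 10 µg/mL anti-HLA-DR or the same concentration of isotype, and subtract the blocked GFP percentage from the isotype value. Treat loaded wells likewise. Plate reporters without presenters, and use replicates and an unrelated TCR to define noise.

If GFP persists without presenters, suspect tonic signaling.

If GFP needs presenters and falls with blockade, keep the line and move the titration to monocytes or blood mononuclear cells from that strain. Use 50,000 monocytes or 300,000 mononuclear cells per 50,000 reporters. They are less sensitive, but their baseline may be low enough to expose a dose response. Compare batches by loaded minus unloaded signal, confirming that the increase is blockable.

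Caution: How commonly this occurs is unknown. Antibody inhibition does not reveal which peptide is seen, so confirm with BiP knockdown in the presenters.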